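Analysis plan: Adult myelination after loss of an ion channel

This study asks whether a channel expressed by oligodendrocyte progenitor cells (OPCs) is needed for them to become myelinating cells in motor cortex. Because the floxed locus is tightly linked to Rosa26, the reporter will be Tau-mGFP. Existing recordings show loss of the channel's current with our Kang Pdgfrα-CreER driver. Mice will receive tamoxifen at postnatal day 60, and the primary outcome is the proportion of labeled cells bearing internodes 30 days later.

Tracing will use Rivers Pdgfrα-CreERT2, since Kang with Tau-mGFP can obscure individual cells with widespread fluorescence, even at one dose. That warning rests on little evidence, and we will verify our own cross at days 7 and 30 against vehicle and Cre-negative controls.

The denominator will include GFP-positive OPCs, identified by PDGFRα. Genotypes will be compared only if their OPC labeling fractions agree.

Because Rivers leaves about half of OPCs unrecombined, we will assess deletion by recording. Any conclusion, particularly a null, will require confirmation from EdU-positive, CC1-positive cell densities in Kang animals without Tau-mGFP.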